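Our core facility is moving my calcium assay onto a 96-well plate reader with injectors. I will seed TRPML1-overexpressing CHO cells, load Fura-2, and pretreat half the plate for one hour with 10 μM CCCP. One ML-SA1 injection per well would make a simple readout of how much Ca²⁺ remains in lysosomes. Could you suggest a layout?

Give half of each treatment group GPN instead. An hour of 10 μM CCCP in overexpressing cells boosts the ML-SA1 peak while cutting the GPN response, and averaging across a well does not change that biology. An agonist-only plate would suggest a larger reserve just as the rough, channel-independent proxy declines. The boost likely comes from oxidative sensitization of TRPML1.

Lay out four interleaved sets of sister wells, crossing vehicle or CCCP with GPN or ML-SA1. Inject only one probe into any well, since it depletes the store that a second would sample. Just before reading, change to Ca²⁺-free solution containing 1 mM EGTA, and stagger the wells to keep exposure times equal. Subtract each baseline from its peak, then compare with vehicle wells given the same probe.

The two-probe readout has not been checked against luminal measurements, so avoid converting it to an amount. A TRPML1 leak would need separate proof that lysosomal Ca²⁺ drops and that the drop depends on the channel. Export two results per treatment, and label the ML-SA1 column "agonist response."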